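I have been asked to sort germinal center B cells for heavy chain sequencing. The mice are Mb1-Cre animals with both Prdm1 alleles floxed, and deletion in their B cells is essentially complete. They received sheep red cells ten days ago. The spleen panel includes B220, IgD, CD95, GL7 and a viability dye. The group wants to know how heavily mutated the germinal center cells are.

Could a GL7 gate lose cells I need? It does when the target is mutated Blimp-1-expressing cells, because they appear to lose GL7 as Blimp-1 rises. In a reporter mouse I would then add the GL7-low bright cells and reject the GL7-negative dim ones. But Prdm1 encodes Blimp-1, and these B cells have lost it, so there is no Blimp-1-bright stage to recover. The usual gate fits. I will sort live B220-positive, IgD-low, CD95-positive, GL7-positive cells and count their mutations against germline.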